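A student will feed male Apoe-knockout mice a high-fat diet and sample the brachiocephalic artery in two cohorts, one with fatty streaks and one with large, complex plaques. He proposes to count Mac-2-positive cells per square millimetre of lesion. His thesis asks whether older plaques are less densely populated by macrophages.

1. What is wrong with the customary practice of reading Mac-2 counts as macrophage counts?

Mac-2 misses some CD68-positive cells in early lesions and most in advanced ones. The older cohort could therefore appear depleted even if its density of CD68-positive cells were unchanged.

2. What should he measure instead?

He should stain CD68, Mac-2 and nuclei together on three to five sections per mouse, with matched IgG controls, and count throughout each plaque. He should then compare the cohorts on two separate measures: CD68-positive cells per unit area, and the fraction of those cells also positive for Mac-2.

3. May he call the CD68 result total macrophage density?

He may not, because smooth muscle cells can acquire CD68. Whether they explain the Mac-2-negative population is unresolved. He should check for overlap with smooth muscle actin, although these cells can lose actin and only lineage tracing establishes origin. His thesis should state its answer as CD68-positive cell density, accompanied by the Mac-2-positive fraction.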